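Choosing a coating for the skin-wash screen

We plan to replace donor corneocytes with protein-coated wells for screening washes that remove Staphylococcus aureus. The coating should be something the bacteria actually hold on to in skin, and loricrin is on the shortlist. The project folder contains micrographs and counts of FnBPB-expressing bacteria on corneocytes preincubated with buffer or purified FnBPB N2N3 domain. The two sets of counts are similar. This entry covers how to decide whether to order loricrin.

1. Keep loricrin on the shortlist. Bound FnBPB domain may cover it while catching bacteria through their own FnBPB, leaving totals level.
2. Score the fraction of bacteria in clumps. New clumps suggest this bridging, although they cannot prove it, and they can form without added zinc.
3. Most importantly, repeat with ClfB N2N3, a different protein that occupies loricrin. Compare buffer with ClfB, FnBPB and nonbinding ClfA domains, each at 6 µM, to separate competition from general protein effects.
4. Pilot the coating if ClfB inhibits and ClfA does not. Confirm direct binding, because ClfB also has other ligands.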